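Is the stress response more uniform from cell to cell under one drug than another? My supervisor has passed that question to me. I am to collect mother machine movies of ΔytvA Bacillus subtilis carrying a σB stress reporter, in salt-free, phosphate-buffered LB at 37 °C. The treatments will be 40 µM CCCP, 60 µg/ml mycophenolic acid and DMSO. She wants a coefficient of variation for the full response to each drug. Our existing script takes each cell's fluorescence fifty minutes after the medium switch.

These two responses run on very different clocks. In this strain and device, CCCP gives a passing pulse that is half-maximal within half an hour, while mycophenolic acid needs about three hours to get halfway and then stays high. The coefficient of variation is the standard deviation divided by the mean. At fifty minutes I would be dividing by a mycophenolic acid response that has scarcely started, and could mistake measurement noise for biological diversity.

So I will first measure drug arrival with dye and run a pilot from that zero, with ten-minute frames for at least ten hours. I will use the population averages to find the CCCP peak and the mycophenolic acid plateau, extending the run if necessary. For the plateau, I will start by trying an average of five frames once (signal − baseline)/(maximum − baseline) stays above 0.9.

Dying or crowded lineages must go, because their spurious peaks would distort the spread. I will then calculate each coefficient from the baseline-subtracted single-cell values in that drug's own window.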